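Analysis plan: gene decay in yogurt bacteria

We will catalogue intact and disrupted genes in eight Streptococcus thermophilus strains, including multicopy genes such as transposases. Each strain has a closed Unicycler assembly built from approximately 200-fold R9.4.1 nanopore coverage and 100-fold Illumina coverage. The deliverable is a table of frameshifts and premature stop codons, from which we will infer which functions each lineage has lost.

Because one wrong base can create a false pseudogene, annotation will wait until two polishing stages are complete.

After confirming even Illumina coverage, we will process every assembly once with medaka, selecting the model that corresponds to the basecaller. We will then apply four rounds of NextPolish with the short reads.

The first stage is expected to turn tens of errors into as many as thousands, and this will not be grounds for dropping it. Those new errors are chiefly homopolymer indels, which the second stage removes. In exchange, long reads can correct sites that short reads appear unable to resolve, particularly repeats. The combination should leave errors in single figures, whereas NextPolish alone may leave dozens. Medaka output will never be annotated directly, since it would be full of false frameshifts.

The advantage has not been established for this species. We will therefore prepare parallel assemblies without medaka and review each discordant position with both read types. Gene disruptions in poorly covered Illumina regions will be marked unresolved, because medaka's indels may persist there.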